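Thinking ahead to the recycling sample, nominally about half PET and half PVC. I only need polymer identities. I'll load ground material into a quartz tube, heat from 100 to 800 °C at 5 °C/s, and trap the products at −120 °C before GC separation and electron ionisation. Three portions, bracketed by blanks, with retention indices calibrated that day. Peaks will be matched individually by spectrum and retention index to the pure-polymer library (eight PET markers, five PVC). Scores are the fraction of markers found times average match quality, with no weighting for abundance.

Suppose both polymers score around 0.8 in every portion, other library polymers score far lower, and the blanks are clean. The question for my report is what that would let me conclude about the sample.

The library was built from pure polymers, and these two can react when heated together. PVC releases hydrogen chloride from around 300 °C, which can attack PET esters and divert some of the usual products into chlorinated ones, such as chloroethyl esters. At half PVC, I should expect some extra peaks and altered peak ratios.

Would that undermine the identification? It would have to remove enough markers to hide a polymer, or create a convincing marker set for one that is absent. The supposed scores rule out the first. Since match quality cannot exceed one, a score of about 0.8 requires roughly seven of the eight PET markers and at least four of the five PVC markers. Abundance is not weighted, so a diminished peak still counts as long as its spectrum and retention index match, and additional products carry no penalty. As for the second, chlorinated PET products would have their own spectra and retention indices, so they would not pass as library markers.

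Agreement among three portions makes chance matching implausible, the clean blanks exclude carryover, and the much lower scores for other polymers make the assignment distinct. The scores measure identification quality and say nothing about proportions, which I do not need.

I can report that the sample contains both PET and PVC, identified consistently in all three portions, with no evidence for the other library polymers.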